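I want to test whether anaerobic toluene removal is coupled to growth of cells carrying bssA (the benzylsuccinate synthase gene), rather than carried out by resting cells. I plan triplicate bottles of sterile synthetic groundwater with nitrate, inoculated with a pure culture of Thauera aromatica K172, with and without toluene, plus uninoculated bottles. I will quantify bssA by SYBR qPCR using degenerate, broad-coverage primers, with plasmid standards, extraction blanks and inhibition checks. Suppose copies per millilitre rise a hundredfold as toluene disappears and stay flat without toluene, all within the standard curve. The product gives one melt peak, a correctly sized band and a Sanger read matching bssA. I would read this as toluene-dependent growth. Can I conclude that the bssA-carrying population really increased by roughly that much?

For a hundredfold rise in copies to mean roughly a hundredfold more cells, I need the signal to be bssA, the assay to preserve ratios, and the copies recovered per cell to stay reasonably steady.

Degenerate primers make me question identity first. In a mixed community they could amplify related genes or favour different variants as membership shifts. Here I have one strain in sterile medium, and the melt peak, band and sequence agree. Blanks and uninoculated bottles cover background DNA.

What I am taking more on trust is that genomic DNA amplifies like the plasmid standard. Primer mismatches could make me undercount, but the template is identical at every time point, so a constant bias cancels in the ratio. A difference in per-cycle efficiency would not cancel, so I should size it. A hundredfold change spans about seven cycles at 90% efficiency. If my samples really ran at 80% or 100%, the true change would be about 70-fold or 145-fold, which leaves my reading intact. Inhibition is checked, and all values lie within the curve.

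Could copies rise without new cells? Replicating cells carry more DNA than resting ones, but that offers a factor of a few, far short of a hundred. Extraction recovery might also shift with growth state, but it would have to start at about 1% of its final value to explain the result, which is not credible for the same readily lysed Gram-negative strain extracted the same way.

Finally, growth on stored reserves or carried-over carbon would also appear in the bottles without toluene, and those stay flat. Resting cells alone could remove toluene, but could not multiply their DNA a hundredfold.

Given those results, I can conclude that the bssA-carrying population grew by roughly two orders of magnitude in a toluene-dependent way. I will run the experiment as planned.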